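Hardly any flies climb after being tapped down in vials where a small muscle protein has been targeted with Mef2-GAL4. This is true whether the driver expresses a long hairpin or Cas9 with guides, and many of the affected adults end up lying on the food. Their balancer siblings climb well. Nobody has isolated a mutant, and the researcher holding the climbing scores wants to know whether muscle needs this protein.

Most people would first multiply the two chances of an off-target effect and conclude that coincidence is negligible. Consider, though, how a fly comes to fail this assay. It fails if it needs the missing protein, or if the reagent damages anything else needed for climbing. The two reagents need not hit the same unintended gene, because each has a great many ways to weaken a fly. Both chances can therefore be substantial, especially with boosted RNAi. How often they coincide is not known.

To separate these routes, first remove the gene without the reagents present. Sequence two independent germline nulls and test trans-heterozygotes for climbing at the same temperature. Failure supports a requirement, ideally confirmed by rescue.

Normal climbing leaves two explanations, which are that the nulls compensate or that the reagents do unrelated harm. These predict different outcomes when each reagent is expressed in null and wild-type flies. Compensated nulls should be protected, since they already manage without the protein. Unrelated harm should persist. Run that comparison, and apply each verdict only to the reagent tested.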